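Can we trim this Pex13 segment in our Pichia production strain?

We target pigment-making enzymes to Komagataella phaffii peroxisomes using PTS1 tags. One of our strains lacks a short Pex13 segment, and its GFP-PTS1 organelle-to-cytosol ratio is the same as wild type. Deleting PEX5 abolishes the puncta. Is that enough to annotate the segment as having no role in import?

Lower Pex5 to a level at which wild type still imports well, then compare the strains again. A reusable receptor can be plentiful enough to cover for a faulty transport cycle, and removing it entirely cannot show that reserve.

Use a tunable promoter or translational riboswitch, and verify by immunoblot that both strains end up with similar amounts. Try about a tenth of normal, easing off if wild type suffers. That figure is borrowed from sparse evidence on budding yeast Pex7, so Pex5 needs its own titration.

At native and reduced levels, measure your ratio alongside that of a PTS2 reporter, under conditions where both pathways operate. A PTS1 deficit that emerges only in the mutant with scarce Pex5, while PTS2 holds steady, means the segment matters when receptor is limiting.

Next, check where Pex5 sits at native expression by blotting an organelle pellet against total cleared lysate. Accumulation in the mutant pellet suggests that receptor is stranded even though GFP arrives. Until then, annotate the segment as "no defect detected at native Pex5 levels; role unresolved."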